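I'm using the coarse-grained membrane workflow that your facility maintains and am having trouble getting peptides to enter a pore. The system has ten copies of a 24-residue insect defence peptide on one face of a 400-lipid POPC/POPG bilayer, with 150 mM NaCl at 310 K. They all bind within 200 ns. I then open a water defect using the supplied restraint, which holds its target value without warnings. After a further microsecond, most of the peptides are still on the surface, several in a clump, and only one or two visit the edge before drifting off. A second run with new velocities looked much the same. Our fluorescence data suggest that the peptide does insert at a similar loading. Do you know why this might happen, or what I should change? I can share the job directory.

My best bet is that the peptides are trapped on the surface, partly because Martini makes pore edges costly and can exaggerate peptide clumping, especially in version 2. A microsecond without insertion doesn't contradict your fluorescence data, which reflect much longer times.

First, inspect the defect, because a restraint can hold its target with only a thin water thread. You want a continuous channel lined with headgroups. If it's narrow, widen it gradually to a radius of 1.5 to 2 nm, and check that the box can expand laterally and that the restraint doesn't repel peptides.

The quickest test is then to place four to six separated peptides across the membrane at the rim. Restrain them for 100 to 200 ns, release them, and run three repeats of a few microseconds, removing the pore restraint last. If they stay, slow entry was probably the problem, and you can use this setup, though it won't demonstrate spontaneous insertion. If they leave, check the charges and secondary structure, which Martini fixes at setup, including any disulfides. If they clump, try Martini 3 if you aren't already using it.

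Should they still leave, backmap an inserted state and test it atomistically. Also check what your assay measures, since a tryptophan blue shift or dye leakage can occur without stable transmembrane insertion.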